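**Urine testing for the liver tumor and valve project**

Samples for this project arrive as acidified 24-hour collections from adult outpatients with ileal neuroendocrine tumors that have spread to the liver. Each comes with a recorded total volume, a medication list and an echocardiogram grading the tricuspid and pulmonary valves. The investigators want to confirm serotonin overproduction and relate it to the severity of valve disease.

These samples come from people, and that decides the assay. In mice with similar tumors, 5-HIAA can stay near baseline despite valve remodeling, possibly because serotonin is diverted to glucuronidation, and urinary serotonin/creatinine may serve better. Findings differ among labs, so anyone working on mice should check both. In patients, serotonin is mainly oxidized to 5-HIAA, which remains the standard.

1. Confirm that the patient avoided bananas, walnuts, pineapple and other serotonin-rich foods before and during collection, because these raise the result. Review medications for interference.
2. Check collection times, volume and creatinine, because missed urine understates excretion.
3. Measure 5-HIAA with the validated clinical assay, including quality controls to catch drift.
4. Multiply the concentration in mg/L by the daily volume in liters, since the reference interval is expressed in mg per 24 hours.
5. Compare with that interval, noting renal impairment because it can lower urinary values.
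6. Plot excretion against valve grade to address the investigators' question. There is no need to substitute urinary serotonin.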